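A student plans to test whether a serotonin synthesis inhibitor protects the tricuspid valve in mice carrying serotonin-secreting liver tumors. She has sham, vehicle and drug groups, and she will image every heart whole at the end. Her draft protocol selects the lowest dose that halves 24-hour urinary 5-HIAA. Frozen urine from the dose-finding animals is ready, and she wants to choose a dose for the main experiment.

**1. How does tumor serotonin become a urine signal?**

Monoamine oxidase starts its conversion to 5-HIAA, while a little leaves unchanged. Mice also glucuronidate serotonin, which is one unproven explanation for why their 5-HIAA can stay near sham levels as valves thicken. Her dosing rule could therefore rest on a marker that barely registers the tumor.

**2. What should guide the dose?**

She should measure urinary serotonin itself. After centrifuging the thawed urine and acidifying it to pH 2–3, she quantifies unconjugated serotonin by HPLC with electrochemical detection and measures creatinine in the same sample. Each mouse gets a value of ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. If vehicle mice clearly exceed shams, she can pick a tolerated dose that brings this value toward sham levels. Imaging will then show whether it protects the valve.

**3. What must she verify?**

Evidence is limited and laboratories disagree, so she should first compare both analytes in sham and vehicle urine. Later, she should check that the serotonin ratio follows right-sided valve volume.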